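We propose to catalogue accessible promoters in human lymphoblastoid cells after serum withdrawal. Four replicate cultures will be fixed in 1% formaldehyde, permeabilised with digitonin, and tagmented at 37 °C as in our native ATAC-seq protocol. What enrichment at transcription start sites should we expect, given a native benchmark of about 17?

This paragraph assumes that altered material keeps its old working range. When the range moves, the old setting understates what is achievable. Bacterial mutants, for example, can seem to have lost indole's protection against antibiotics when they merely need a different dose, possibly because their stress responses differ. Here fixation is the alteration and temperature the dose. Expect roughly 7, a shortfall you might wrongly blame on serum withdrawal.

I recommend tagmenting for 30 minutes at 55 °C. This lowers enrichment in native nuclei but raises it about 1.5-fold in fixed ones, so roughly 11 is a reasonable target. Those figures rest on one cell line, so pilot both temperatures. Allow for more mitochondrial reads and slightly less enhancer coverage.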